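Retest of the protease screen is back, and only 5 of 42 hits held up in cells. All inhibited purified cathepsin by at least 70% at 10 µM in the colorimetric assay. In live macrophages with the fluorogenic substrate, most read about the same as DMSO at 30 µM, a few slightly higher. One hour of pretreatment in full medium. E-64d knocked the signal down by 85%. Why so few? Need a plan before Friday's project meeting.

Most likely the compounds aren't reaching lysosomal cathepsin at sufficient concentration, through poor entry or serum binding. Five of 42 is ordinary attrition, and E-64d shows the cell assay works. Some original hits may also be aggregators or redox artefacts.

Before Friday, I'd run these:

- Compare one and four hours of pretreatment, with and without serum. Rescue without serum suggests binding, while rescue with time suggests slow uptake or inhibition.
- Repeat enzyme IC50s at lysosomal pH with the fluorogenic substrate and 0.01% Triton X-100, with and without catalase. Drop compounds that lose activity.
- Test macrophage lysate. Inhibition there points to poor access, while none suggests other cathepsins cleave the substrate.

Lead the meeting with the five, ideally with dose responses and viability, since dying cells also lose signal.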